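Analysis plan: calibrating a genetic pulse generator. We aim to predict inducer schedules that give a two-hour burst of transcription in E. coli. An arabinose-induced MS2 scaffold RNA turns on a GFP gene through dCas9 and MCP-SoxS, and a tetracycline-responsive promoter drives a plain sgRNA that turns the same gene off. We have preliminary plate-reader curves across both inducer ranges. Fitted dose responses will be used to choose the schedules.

We will put both guides on the same MS2 scaffold before collecting calibration data. Fitting the existing curves as independent activation and repression could give misleading schedules, because plain sgRNA appears to capture dCas9 more effectively than scaffold RNA. With both guides on one gene, even uninduced leak may nearly abolish activation.

At equilibrium, the fraction of dCas9 carrying the activator is approximately Ka·A/(1 + Ka·A + Kr·R). Here A and R are the free activating and repressing guide concentrations, and Ka and Kr are their affinities. If Kr greatly exceeds Ka, a little repressor displaces the activator.

1. We will build both guides on the b2 scaffold with one 3′ MS2 hairpin. We will not rely on shorter spacers or extra dCas9, which offer only partial rescue. High dCas9 levels are also toxic.
2. We will target the activator about 81 bases upstream of the transcription start and the repressor downstream of the promoter, where recruiting SoxS does not prevent repression.
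3. We will supply enough MCP-SoxS for both guides and monitor background, which may rise along with activation.
4. We will keep guide expression moderate and leak low, since matched guides can still saturate dCas9.
5. We will measure GFP with neither guide, each alone and both induced, confirming repression at our chosen position.
6. We will repeat this with a repressing guide that has no binding site. If inducing it lowers activation, we will reduce its expression and recheck repression.
7. If activation is weak only when the repression site is present, even without repressor induction, we will suspect leak and tighten that promoter.
8. Once these checks pass, we will collect new curves, fit them and test the predicted schedules.

The affinity difference has not been measured, and other labs report mixed outcomes. Steps 5 to 7 will show whether the design behaves in our strain.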